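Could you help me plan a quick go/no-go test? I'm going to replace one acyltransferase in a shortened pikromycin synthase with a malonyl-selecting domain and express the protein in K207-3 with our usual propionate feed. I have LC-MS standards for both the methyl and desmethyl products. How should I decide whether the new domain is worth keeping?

A quick "no" from that test could cost you a working domain. Malonyl-CoA is limiting in those cultures, and a usable swap can give a 20- to 30-fold excess of methyl product, or no detectable product at all. Providing malonate and the means to use it can turn the ratio around by more than a hundredfold.

Insert Rhizobium trifolii matC and matB, encoding an importer and a ligase, downstream of ompW under lacUV5. Dilute an overnight culture 1:100 in EZ-rich medium and grow it at 37 °C to an OD600 near 0.6. Cool to 18 °C, then add 0.1 mM IPTG and 20 mM propionate. Shake triplicates with and without 20 mM neutral disodium malonate for six days, and quantify both products.

If only the methyl product drops, look at growth and methylmalonyl-CoA supply. If neither changes, measure malonyl-CoA, then investigate the enzyme if it rose or tune MatBC expression and dose if it didn't. If desmethyl titre and share both climb, even to just 1 mg/L or so, keep the domain and keep feeding malonate.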